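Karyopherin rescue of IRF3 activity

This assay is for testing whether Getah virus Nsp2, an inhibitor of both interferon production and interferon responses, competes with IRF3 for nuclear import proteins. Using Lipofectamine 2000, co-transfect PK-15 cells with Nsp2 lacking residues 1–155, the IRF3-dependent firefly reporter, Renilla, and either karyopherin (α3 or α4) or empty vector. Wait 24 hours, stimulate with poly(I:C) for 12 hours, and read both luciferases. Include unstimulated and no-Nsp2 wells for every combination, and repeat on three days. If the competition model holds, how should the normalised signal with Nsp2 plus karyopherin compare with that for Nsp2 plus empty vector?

The stimulated firefly-to-Renilla ratio should be higher with Nsp2 plus karyopherin than with Nsp2 plus empty vector, moving back towards the no-Nsp2 level. If Nsp2 occupies a limited pool of α3 or α4, supplying more lets additional activated IRF3 enter the nucleus and drive the reporter. Rescue may be partial, since extra karyopherin would not relieve any inhibition upstream of import.

Extra karyopherin might boost the reporter regardless of Nsp2, but the matched no-Nsp2 wells measure that directly. Express each Nsp2 value as a fraction of its own no-Nsp2 control. Competition predicts that this fraction rises with karyopherin across the three days, while unstimulated signals stay low.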